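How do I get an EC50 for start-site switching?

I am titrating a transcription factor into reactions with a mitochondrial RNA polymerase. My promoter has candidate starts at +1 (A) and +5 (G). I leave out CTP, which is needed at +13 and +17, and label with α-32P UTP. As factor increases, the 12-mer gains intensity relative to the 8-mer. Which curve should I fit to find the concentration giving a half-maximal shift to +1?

Best answer: An EC50 fitted now could describe escape from your stop while you report it as start switching. RNA initiated at +5 that gets past +13, through misincorporation or stray CTP, halts before +17. That also makes a 12-mer, so each point is merely a ceiling on +1 usage.

Repeat the titration with γ-32P GTP, which labels only RNA beginning with G. Keep phosphatase out, and check for kinase labeling with inactive polymerase plus factor. A polymerase-dependent radioactive 12-mer reveals read-through from +5. Measure r, the 12-mer signal divided by the 8-mer signal, at every concentration, because the factor might alter the leak.

Then take your UTP-labeled lanes, run under identical conditions. Let S be the 8-mer signal per labeled phosphate. Calculate D = S(1 + r) and U = (12-mer signal − rSn)/m, with n and m counting labeled phosphates in the +5 and +1 versions of the 12-mer.

Provided turnover is similar and little RNA passes +17, plot U/(U + D) against concentration. Fit a saturation curve only if a shift remains.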